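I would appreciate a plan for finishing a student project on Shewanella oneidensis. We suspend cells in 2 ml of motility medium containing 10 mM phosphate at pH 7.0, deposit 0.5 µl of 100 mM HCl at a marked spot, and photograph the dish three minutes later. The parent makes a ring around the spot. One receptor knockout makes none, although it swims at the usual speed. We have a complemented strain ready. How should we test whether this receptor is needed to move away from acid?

The standard approach is to score rings across strains, and its weakness is that a large acid dose can change the pH of the whole dish. When that happens, a ringless mutant may still be capable of escaping a gradient, and the assignment needs movies of the immediate response to a minute, steady source.

Your quantities rule that problem out. The fully mixed dose is 100 mM × 0.5/2000.5, or about 0.025 mM, against 10 mM phosphate near its best buffering range. That moves bulk pH by less than a hundredth of a unit. The acid makes a local disturbance in an otherwise unchanged dish, so carry on with your ring assay.

1. Grow at least three separate cultures each of the parent, knockout and complemented strain. Harvest them at the same growth stage, resuspend them to equal density in your present medium, and confirm that they swim.
2. Add a motile strain that cannot perform chemotaxis. It will reveal any pattern caused by pipetting or by cells being immobilized at the spot.
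3. Deposit the same 0.5 µl gently each time, varying the order of strains. Give parallel dishes 100 mM NaCl as a control for salt and fluid movement.
4. Photograph at three minutes with fixed illumination, and code the filenames before analysis.
5. Plot cell density against distance from the mark. Calculate ring contrast as the density at the parent's ring radius divided by the density far away.
6. Compare contrast between strains by ANOVA, with cultures as replicates, and report the differences with their uncertainty.

If the knockout consistently lacks the ring, complementation restores it and the controls show none, conclude that the receptor is required for acid avoidance in this assay. Whether it senses protons itself is a separate biochemical question.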